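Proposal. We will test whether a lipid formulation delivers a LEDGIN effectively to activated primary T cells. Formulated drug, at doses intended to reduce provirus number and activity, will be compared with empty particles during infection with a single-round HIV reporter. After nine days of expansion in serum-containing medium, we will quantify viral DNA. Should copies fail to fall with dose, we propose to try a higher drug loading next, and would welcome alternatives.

Review. Your test of delivery comes after a long competition among cells. Such competitions favour whichever cells are least encumbered, and can erase the difference you set up. Yeast weakened by splitting an essential gene into overlapping halves can regain the whole protein overnight without selection, probably because rare recombinants outgrow the rest.

Your encumbered cells are those expressing viral genes, and they appear to be overtaken even when the virus cannot spread. Empty-particle controls will therefore lose proviruses, while successful delivery leaves silent ones that last. You could reject a working formulation, and higher loading might even raise the late count.

Before reformulating, drop the wait for unintegrated DNA to clear, since it can flatten or invert this curve. Judge delivery by nested Alu-LTR qPCR around day 3, normalized to a single-copy gene, and sample again around day 7. Early inhibition that fades as controls lose copies would indicate selection. Revisit loading if the early curve is also flat.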